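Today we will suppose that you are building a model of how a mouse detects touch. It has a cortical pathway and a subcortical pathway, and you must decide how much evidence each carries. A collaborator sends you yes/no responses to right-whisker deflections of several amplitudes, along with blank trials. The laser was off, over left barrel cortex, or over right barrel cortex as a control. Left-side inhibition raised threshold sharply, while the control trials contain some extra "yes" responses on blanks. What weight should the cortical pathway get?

Look at those extra "yes" responses on blanks. No whisker was deflected, so they cannot reflect better detection. They suggest that the control itself moves the decision. Silencing ipsilateral cortex can promote "yes", just as silencing contralateral cortex can promote "no", perhaps because downstream circuits on the two sides compete. Set your weight from these thresholds and the model will treat bias as evidence, then overpredict what losing cortex does to sensation.

Can you fit your way out? Unfortunately, unilateral fits can miss a small sensitivity loss altogether. Ask your collaborator to interleave left, right, simultaneous bilateral and laser-off trials at all amplitudes, with matched suppression per site.

Then model the log odds of "yes" as b0 + b1 × amplitude. Relative to laser-off, check that b0 and false alarms move oppositely for the two sides and return to baseline bilaterally. If they do, constrain your cortical weight with the bilateral loss in b1.

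Do make that check, because the evidence for cancellation is thin and laboratories disagree.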